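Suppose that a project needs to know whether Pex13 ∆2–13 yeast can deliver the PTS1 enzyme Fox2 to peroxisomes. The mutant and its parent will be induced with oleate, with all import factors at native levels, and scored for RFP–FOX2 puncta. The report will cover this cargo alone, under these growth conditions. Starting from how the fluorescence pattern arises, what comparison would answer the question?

Each fluorescent Fox2 molecule is either in a peroxisome or outside one. Imported molecules are concentrated in small volumes and give spots, whereas those left in the cytosol give a diffuse glow. The pattern therefore reflects how well delivery keeps up with cargo production.

Delivery depends on the factors that the particular cargo uses. When one is abundant, a damaged pathway can still appear normal. This is the case for PTS2 cargo in this mutant, whose defect emerges only after the carrier Pex7 is reduced, by about tenfold. A claim about PTS2 import would need that reduction.

Fox2, however, travels by the PTS1 route using Pex5. Pex7 is not part of its delivery, so surplus Pex7 cannot conceal a Fox2 defect. Indeed, RFP–FOX2 is still imported in this mutant when Pex7 is lowered.

It follows that the ordinary comparison answers the question. Induce both strains together at native expression, image them with the same settings, and calculate the fraction of cells with red puncta. Report that result as Fox2 import under the tested conditions.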